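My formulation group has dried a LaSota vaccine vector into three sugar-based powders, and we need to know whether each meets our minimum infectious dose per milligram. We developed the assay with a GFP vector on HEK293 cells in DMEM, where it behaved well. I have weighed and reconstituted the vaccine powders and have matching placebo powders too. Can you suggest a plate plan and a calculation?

An endpoint titer comes from calling each diluted well infected or uninfected, so any infection you cannot see lowers it. Visibility depends on construct, cells and medium. Your vaccine may only round occasional HEK293 cells despite the reporter's good showing, and you could reject a sound powder. DF-1 may reveal even less.

Seed adherent Vero at 15,000 cells per well in 100 µL of glutamine-supplemented, serum-free VP-SFM. A day later, replace this with 100 µL of tenfold dilutions containing 1 µg/mL TPCK-trypsin, eight wells each. Include placebo mocks with trypsin and undried vaccine as the positive control. Keep plates at 37°C and score aggregates or monolayer disruption on days 4 and 7.

For this layout, log10(TCID50/mL) = x + S + 0.5, where x is the log10 reciprocal of the last fully positive dilution and S totals the positive fractions from there onward, inclusive. Divide TCID50/mL by your powder concentration in mg/mL.

The evidence favoring Vero is slim, so compare both systems on triplicate plates with your vaccine before judging the powders.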